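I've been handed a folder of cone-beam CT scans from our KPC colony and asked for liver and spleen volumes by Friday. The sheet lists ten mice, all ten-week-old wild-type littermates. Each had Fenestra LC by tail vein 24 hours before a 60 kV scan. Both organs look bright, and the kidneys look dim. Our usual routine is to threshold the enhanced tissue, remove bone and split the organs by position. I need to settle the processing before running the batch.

A day after Fenestra LC, bright soft tissue is wherever the agent has accumulated, and that can include more than liver and spleen. In a mouse with a spontaneous KPC tumour, the mass slowly takes it up despite poor perfusion, and some patches reach liver brightness. If such a mass touched either organ, my threshold could join them and overstate the volume.

These animals are the wild-type littermates, though. They come from that colony, but they lack the alleles that drive its tumours, so there is no pancreatic mass to pick up the agent. The usual routine is right for them.

I'll set the threshold between the enhanced organs and the surrounding soft tissue, using kidney as my low reference. Then I'll remove ribs and spine, separate liver from spleen, and multiply each voxel count by the voxel volume. After my normal look through the overlays for stray edges, I can send the table. I don't need extra imaging or a tumour exclusion step.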